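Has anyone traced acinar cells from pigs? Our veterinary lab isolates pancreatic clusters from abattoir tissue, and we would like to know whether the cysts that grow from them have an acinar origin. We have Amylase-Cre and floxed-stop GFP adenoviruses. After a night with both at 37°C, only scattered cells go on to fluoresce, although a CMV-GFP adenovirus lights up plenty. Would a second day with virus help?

It probably would not. Your CMV result shows that adenovirus gets in, which makes the amylase promoter a likely suspect. Human acinar cells rapidly switch it off in warm culture, so extra warm hours deliver vector to cells that are ever less able to make Cre. At 4°C they stay differentiated and can still be transduced.

That approach has only limited support in human cells and is untested in pigs, so try it on a split preparation:

1. Suspend freshly washed clusters in serum-free Advanced RPMI with antibiotics.
2. Add each virus at a volume of 100 × cell number ÷ infectious titre.
3. Keep half at 4°C and half at 37°C overnight. A brief chill is unreliable.
4. Wash both and grow them at 37°C with 5% fetal bovine serum.
5. Compare green cells per nucleus five days later. Cells straight from the refrigerator will look dark.

Include CMV-GFP and reporter-only wells at both temperatures. If neither half labels well, check that your promoter works in pig cells at all.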